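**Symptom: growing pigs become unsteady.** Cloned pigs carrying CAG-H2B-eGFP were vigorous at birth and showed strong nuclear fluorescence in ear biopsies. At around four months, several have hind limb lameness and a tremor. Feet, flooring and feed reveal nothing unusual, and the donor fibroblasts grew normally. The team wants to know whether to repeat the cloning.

**Likely cause:** Suspect neurodegeneration from too much histone fusion, although the dose explanation is unproven. The disorder can be inherited, so recloning is unlikely to help.

**Action:** Get prompt veterinary assessment, and examine brain, spinal cord and muscle from euthanized animals. Rebuild the line with promoterless IRES-H2B-eGFP in the 3′ untranslated region of one ACTB allele, keeping actin's coding sequence and polyadenylation signal. Nuclei will be about half as bright but readily imaged, and such pigs can mature and breed in good health. Confirm normal gait well past five months.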